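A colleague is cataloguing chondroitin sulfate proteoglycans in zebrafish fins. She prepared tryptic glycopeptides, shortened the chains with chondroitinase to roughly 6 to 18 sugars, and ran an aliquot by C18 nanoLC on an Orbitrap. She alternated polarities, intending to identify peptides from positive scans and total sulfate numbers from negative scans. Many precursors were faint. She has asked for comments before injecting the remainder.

She should drop the negative scans. They consume time that faint precursors need and contribute little peptide sequence. Their purpose is to preserve sulfate, yet protonated glycopeptides appear to keep most of it through gentle ionization. The extensive loss comes later, in HCD, after the precursor mass has been measured.

For the remainder, I recommend positive nanospray near 1.8 kV, MS1 at 120,000 resolution, and HCD at 30% and 40% on charges 2+ to 7+ in a three-second cycle. Each assignment needs three b/y ions, the bare peptide or linker ladder, and m/z 362.11.

She can then fit the neutral monoisotopic precursor within 10 ppm to peptide + 993.2809 + 379.1115k + 79.9568s, where k counts disaccharides beyond the hexasaccharide and s counts sulfates. Adducts and other modifications must be included, especially phosphoxylose, revealed by a fragment at peptide + 212.0086.

Support for this comes from one setup without a direct polarity comparison. She should overlay precursors one sulfate apart. Separate peaks support real glycoforms, while substantial exact tracking calls for a softer source and makes existing counts minimums.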